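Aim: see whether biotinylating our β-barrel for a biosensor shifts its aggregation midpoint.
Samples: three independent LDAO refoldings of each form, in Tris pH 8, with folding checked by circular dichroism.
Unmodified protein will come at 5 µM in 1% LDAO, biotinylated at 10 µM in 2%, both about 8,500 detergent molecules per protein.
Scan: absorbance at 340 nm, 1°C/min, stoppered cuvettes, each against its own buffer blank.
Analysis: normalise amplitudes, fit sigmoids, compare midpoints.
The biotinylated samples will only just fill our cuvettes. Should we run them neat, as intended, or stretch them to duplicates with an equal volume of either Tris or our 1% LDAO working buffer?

At 340 nm the protein itself absorbs almost nothing, so the instrument records light lost to scattering as particles grow. The fitted midpoint is the temperature at which that turbidity is half developed during a steady ramp. For a shift to mean an effect of biotin, the two forms need the same opportunity to unfold, collide and stick.

Does an equal detergent-to-protein ratio provide that? It gives roughly the same number of micelles per barrel, since both solutions are far above the critical micelle concentration. But the neat biotinylated sample holds twice as much protein and twice as much detergent per unit volume. Aggregation is usually irreversible and governed by rates, so more protein can bring turbidity on earlier, while more LDAO may alter barrel stability or keep unfolded chains soluble. Nothing shows that these effects cancel.

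Would the analysis remove the difference? Blanks subtract the buffer's signal, and normalisation rescales the height of the curve, but neither corrects a displacement along the temperature axis. Three refoldings would simply reproduce it. Circular dichroism addresses the starting fold and the stoppers limit evaporation, leaving concentration as the outstanding problem.

What does each dilution produce? An equal volume of working buffer gives 5 µM protein in 1.5% LDAO, which matches the protein but leaves half as much detergent again. An equal volume of Tris gives 5 µM in 1% LDAO, exactly the composition of the unmodified samples.

Could detergent-free buffer precipitate the barrel? That is unlikely, because 1% LDAO is about 44 mM, against a critical micelle concentration of 1 to 2 mM, and the detergent available per protein barely changes. The two forms will have been refolded at different concentrations, but LDAO exchanges quickly and folding is already being checked, so that history does not justify another experiment.

Dilute the biotinylated samples with an equal volume of the same Tris at pH 8, and scan them against the corresponding 1% LDAO blank. Average each pair of duplicates, so that the comparison remains three independent refoldings per form.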